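A yeast that grows on plates without histidine must make enough of it, or so a microbiologist would think. According to my reading, Pichia X-33 passes that test with an impaired enzyme. Its growth without the supplement is sluggish, and is easily recorded as its top speed.

Hamster cells pass as receptor-free in work on human EGFR, yet can take up a trace of targeted particles specifically, probably through their own version of it. That gets recorded as nonspecific background. Both stocks have a property of their own entered under another heading.

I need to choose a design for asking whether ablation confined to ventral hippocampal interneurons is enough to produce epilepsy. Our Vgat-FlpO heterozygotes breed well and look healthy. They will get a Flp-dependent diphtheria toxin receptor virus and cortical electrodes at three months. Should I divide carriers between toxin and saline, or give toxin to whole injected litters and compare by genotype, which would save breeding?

Looking healthy is as weak a test as growing on a plate, and whatever it misses in this line would be entered under "ablation" if I compared by genotype. Like the hamster cells, the carriers may not be blank. Vgat-FlpO heterozygotes can seize once injected and implanted, with no ablation, even when earlier handling reveals nothing. Whether the insertion is responsible is uncertain, as is how far this extends beyond one colony. But I could wrongly declare a small lesion sufficient.

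So I'll breed the extra carriers and allocate them at random, adding a reporter-plus-toxin group. Two weeks after surgery I'll start continuous video-EEG, taking at least a week before dosing, longer if seizures are rare, and four weeks afterward. I'll compare changes from baseline week by week, since late rates may resemble the controls'. Mice already seizing before toxin can show only that the lesion worsens epilepsy.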